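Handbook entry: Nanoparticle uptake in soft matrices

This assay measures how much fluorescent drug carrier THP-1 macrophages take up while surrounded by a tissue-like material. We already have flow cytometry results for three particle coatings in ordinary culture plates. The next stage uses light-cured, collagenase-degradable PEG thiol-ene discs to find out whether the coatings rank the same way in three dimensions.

Always start these discs with undifferentiated cells unless you have validated another order.

1. Suspend untreated THP-1 monocytes at 5 million/mL in precursor containing 2 mM LAP. This is the critical choice. Ready-made macrophages seem more uniform, but can die after encapsulation that monocytes withstand, possibly through radical damage.
2. Cure thin 20–40 µL discs for two minutes at 365 nm and 10 mW/cm², so that radical exposure ends before differentiation begins.
3. Incubate each for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA to produce macrophages in place. Reserve untreated discs as controls.
4. Rinse at least twice to reduce residual PMA, then add particles in PMA-free medium.
5. Image live and dead cells on days 1, 3, and 7. Reports from other groups are inconsistent and the evidence covers one soft gel, so yours needs checking.
6. Release cells with collagenase and compare CD11b and CD68 with untreated controls and plate-grown macrophages to confirm differentiation. Measure uptake only in live cells, because dead ones bind particles nonspecifically.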